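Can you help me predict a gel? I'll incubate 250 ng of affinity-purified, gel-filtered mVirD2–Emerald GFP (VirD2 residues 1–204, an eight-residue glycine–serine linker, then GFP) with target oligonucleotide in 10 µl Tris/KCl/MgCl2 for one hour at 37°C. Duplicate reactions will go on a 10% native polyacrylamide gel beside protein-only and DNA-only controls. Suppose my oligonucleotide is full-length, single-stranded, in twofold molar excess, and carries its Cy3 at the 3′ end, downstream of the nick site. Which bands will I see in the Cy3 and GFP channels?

VirD2 recognises its target in single-stranded DNA and, with magnesium, cleaves it using an active-site tyrosine. That tyrosine becomes covalently joined to the 5′ phosphate of the downstream fragment, and the upstream fragment is released. Your 3′ Cy3 therefore stays on the piece attached to the protein.

The fusion is roughly 50 kDa, so 250 ng is about 5 pmol, against about 10 pmol of oligonucleotide. Each protein carries one strand, so at most half the Cy3 can shift. Cleavage is reversible and seldom complete, so expect somewhat less.

GFP is about as large as the VirD2 domain, which raises the question of whether it gets in the way. It would have to cover the DNA-binding site or prevent folding. Here it folds independently and sits on a flexible linker at the C terminus, where the rest of native VirD2 would normally continue. Gel filtration should also have removed large aggregates. I'd expect the fusion to react.

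In the Cy3 channel, both reaction lanes should show two main bands: a strong, fast band of free oligonucleotide, level with the DNA-only control, and a much slower, usually weaker conjugate band. The released upstream fragment is unlabelled and invisible.

In the GFP channel, expect the conjugate plus a band of unreacted fusion, level with the protein-only control. The conjugate will probably run ahead of the free protein, because on a native gel a short DNA adds considerable negative charge for little extra size. The separation depends on the length of the attached fragment.

The protein-only lane will show only GFP, and the DNA-only lane only Cy3. In the overlay, your product is the band carrying both colours.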